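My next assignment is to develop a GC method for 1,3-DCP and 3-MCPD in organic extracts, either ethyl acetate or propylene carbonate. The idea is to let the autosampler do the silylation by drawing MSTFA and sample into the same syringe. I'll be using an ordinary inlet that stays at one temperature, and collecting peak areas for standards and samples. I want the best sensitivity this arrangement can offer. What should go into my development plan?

Setting the inlet near 100 °C comes first. My habit would be 200–250 °C, but that gives these two compounds a weaker response in an MSTFA sandwich injection. The likely reason is that the reagent leaves a hot liner before it has finished reacting. I won't go below 100 °C, where I'd lose both signal and precision.

Results differ between labs, so I'll compare temperatures on my own GC. The syringe will take 1 µL of MSTFA, then 0.2 µL of air, then 1 µL of standard. With the splitless time at 60 seconds, I'll run three injections apiece at 100, 150 and 250 °C.

I also need something that has already reacted, to help me interpret any change. I'll seal 20 µL of standard with 20 µL of MSTFA in a vial, leave the septum unpierced, and heat it at 70 °C for 60 minutes. Injecting 2 µL of that alone at the same three temperatures delivers the same amount of analyte as the sandwich.

I'll work from raw areas, because a labeled standard would fall along with its analyte and disguise the loss. Dividing each sandwich area by the best reference area gives me an apparent yield covering reaction and transfer together. A value under half at 100 °C is what I expect. For real samples, I'll add a labeled analogue of each analyte before extraction to cancel proportional losses.

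My choice will follow the strongest repeatable response of the weaker analyte. Should the sandwich alone gain from cooling, I'll take its best temperature. Should the reference gain as well, I'll take the cooler setting and look into my liner and injection volume. Should the hot inlet equal or beat the others, I'll write the method with it hot.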